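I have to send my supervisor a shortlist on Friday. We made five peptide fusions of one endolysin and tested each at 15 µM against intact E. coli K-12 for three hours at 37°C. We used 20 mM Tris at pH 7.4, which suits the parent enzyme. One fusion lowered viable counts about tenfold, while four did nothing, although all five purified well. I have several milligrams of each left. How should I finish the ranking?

Spend some of that protein comparing buffers before you eliminate anything. Your ranking describes one condition, and fusions need not share their parent's preferences. An apparent failure could kill by several logs in HEPES at the same pH or in Tris at pH 8.0. This behavior is not well explained or widely mapped, so test all five directly.

First, set up Tris at pH 7.4, Tris at 8.0, HEPES at 7.4 and HEPES at 8.0, all at 20 mM and adjusted at 37°C. Add washed cells to roughly a million CFU/mL. Run every fusion in every buffer, alongside volume-matched storage-buffer controls, keeping salt carryover low.

Sample immediately and after 1, 3, 6 and 12 hours, since your present endpoint could miss slow killing. Neutralize, plate and score log10(control CFU/treated CFU) for the same buffer, pH and time. Ignore conditions that kill the controls.

Rank on the whole grid, requiring a one-log reduction in three independent cultures. List recovered candidates as conditionally active, then titrate them from 2.5 to 40 µM. Drop those that stay negative, stating the conditions tested.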